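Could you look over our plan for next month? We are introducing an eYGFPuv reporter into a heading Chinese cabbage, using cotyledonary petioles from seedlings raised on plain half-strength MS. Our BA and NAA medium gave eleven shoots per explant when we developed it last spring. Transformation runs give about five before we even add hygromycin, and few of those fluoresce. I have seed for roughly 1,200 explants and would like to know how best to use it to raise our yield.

Put 50 µM tenoxicam in the seed germination medium, and in no later medium. In Chinese cabbage, this can raise shoot numbers after infection by around 40%. Adding it to the co-cultivation or shoot plates is more intuitive, but does not improve regeneration. Tenoxicam lowers plant defences, and they may need to be down before the bacteria arrive, although that explanation is unproven.

Also reset your NAA using inoculated explants. A fall from eleven shoots to five is typical of infection alone, and infected tissue can need more auxin than last spring's recipe supplies.

I would divide the seed between tenoxicam and solvent alone, then split each group across your present NAA concentration and two higher ones, with BA unchanged. Three replicates of 50 explants per combination use 900, leaving enough for uninfected controls.

1. Sterilise the seed and raise seedlings on the two germination media.
2. Remove the cotyledons and give each petiole a two-second dip in Agrobacterium at an OD600 of 0.2.
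3. Keep them on co-cultivation medium at 23 °C for three dark days.
4. Plate about ten per dish on the NAA series, including silver nitrate and an antibiotic to clear the bacteria. Use 25 °C and a 14-hour day.
5. Leave out hygromycin and kanamycin, since both depress regeneration further. Find positives with a 365 nm lamp.
6. Score after 25–30 days, noting which explant bore each shoot, then root and genotype the fluorescent ones.

Report both total shoots and positive shoots divided by explants. Extra shoots do not guarantee extra independent lines, because neighbours on one petiole may share an event. The support for this timing is still narrow, and the culture settings are simply workable ones, so let the solvent comparison decide whether you adopt it.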